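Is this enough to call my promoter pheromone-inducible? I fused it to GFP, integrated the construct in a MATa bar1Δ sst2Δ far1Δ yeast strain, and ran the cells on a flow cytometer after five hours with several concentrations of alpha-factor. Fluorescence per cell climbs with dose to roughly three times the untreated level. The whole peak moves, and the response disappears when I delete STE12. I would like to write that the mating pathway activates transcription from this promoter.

**Best answer:** It is not enough yet. In sensitized strains, pheromone can raise reporter protein per cell about three- to fourfold whichever promoter drives it. Your ratio is the promoter's own change multiplied by that general boost, so it could contain no specific regulation at all.

The boost also grows with dose, can move the whole population, and requires Ste12. Deleting FAR1 prevents arrest, but the cells still shmoo and brighten. To separate the two effects, do the following.

1. Put the same GFP under a constitutive promoter, preferably both PGK1 and TDH3 in separate strains, at the same locus and in the same background. These controls matter most.
2. Treat them, your test strain, and a reporter-free strain together at every dose and time.
3. Record side scatter (SSC) as a proxy for size and shape, and make sure your gates keep the shmoos.
4. Subtract the autofluorescence of identically treated reporter-free cells to get F. The raw fold change is R = F(treated)/F(untreated).
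5. Calculate N = F/SSC on a linear scale, and then N(treated)/N(untreated). The controls should come out near one. If they do not, scatter has not captured the boost adequately.
6. Take the controls' raw fold change as the boost B for each condition. Calculate R/B as a cross-check, carrying replicate uncertainty from both terms. Use your own B, because its size may differ in your strain.
7. Read corrected values near one as no detectable specific regulation. Values clearly above or below one suggest induction or repression, which you should confirm by measuring mRNA.

Report both raw and corrected values. Until you have the controls, you can say that fluorescence per cell rose about threefold in a Ste12-dependent manner, provided you add that this does not distinguish promoter regulation from a general rise in reporter per cell.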